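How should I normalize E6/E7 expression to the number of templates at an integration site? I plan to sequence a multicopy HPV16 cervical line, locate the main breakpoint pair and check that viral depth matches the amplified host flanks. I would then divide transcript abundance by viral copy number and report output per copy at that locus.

Best answer: Establish your denominator first. Virus-only tandem arrays can coexist with a mapped virus-host array despite one breakpoint pair, one FISH focus and matching depths, as they do in W12 subclones. Identify arrangements by fiber-FISH, scoring every virus-positive fiber. Take shares from a Southern blot of the sequenced passage, never from fiber counts. Use a non-cutter for episomes and, separately, a single-cutter giving junction bands distinct from genome length. Multiply total copies by the junction bands' fraction of viral signal. If substantial signal lies elsewhere, report E6/E7 per total copy without attributing it to your locus.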